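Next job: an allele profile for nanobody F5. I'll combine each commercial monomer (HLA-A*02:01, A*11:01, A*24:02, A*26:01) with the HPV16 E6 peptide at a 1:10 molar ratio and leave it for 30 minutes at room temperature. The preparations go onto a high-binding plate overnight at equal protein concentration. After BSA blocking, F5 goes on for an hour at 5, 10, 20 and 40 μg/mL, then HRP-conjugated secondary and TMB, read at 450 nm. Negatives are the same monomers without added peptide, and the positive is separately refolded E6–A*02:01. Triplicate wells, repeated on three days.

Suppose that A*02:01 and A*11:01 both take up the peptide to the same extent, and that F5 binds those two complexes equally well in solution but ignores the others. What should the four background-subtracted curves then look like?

The monomers are adsorbed directly, so equal concentrations going in needn't mean exactly equal amounts on the plastic. Could that pass for an allele preference? These four proteins are almost the same size, with the same fold, the same β2-microglobulin and very similar α3 domains, and they are being coated under identical conditions. Any difference should be modest, shifting a curve's height somewhat. To hide a binder, one allele would have to almost completely fail to coat, which there's no reason to expect. Extra coating also won't create specific signal from a complex that F5 ignores.

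So A*02:01 and A*11:01 should give two clearly positive curves lying close together, while A*24:02 and A*26:01 stay near zero throughout, once their no-peptide wells are subtracted. The positive pair should rise with F5 concentration and level off at similar heights. For a nanobody of about 15 kDa, 5–40 μg/mL is roughly 0.3–2.7 μM, so if F5 binds tightly, both may already be near their plateau at the lowest dose.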